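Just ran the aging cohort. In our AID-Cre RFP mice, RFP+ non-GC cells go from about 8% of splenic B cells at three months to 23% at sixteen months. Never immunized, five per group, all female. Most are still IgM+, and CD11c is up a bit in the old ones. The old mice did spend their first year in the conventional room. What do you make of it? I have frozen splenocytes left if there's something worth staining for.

The rise is believable, and my best guess is a mixture of accumulated IgM memory and age-associated B cells (ABCs). Unimmunized mice still respond to commensals and self antigens, and the label is permanent, so it builds up. RFP only records past AID expression, though, and much of your starting 8% may be naive cells labeled during development. I wouldn't call all 23% memory either, and a small CD11c shift suggests ABCs explain only part of it. The conventional room could have contributed substantially, and this cohort can't separate housing from age.

The frozen cells are worth staining. On a backbone of viability dye, CD19, B220, CD38, GL7, IgM and IgD, I'd add CD21, CD23 and CD11c for ABCs and marginal zone cells, CD5 and CD43 for B-1 cells, and CD73, CD80 and PD-L2 for memory. Gate on CD19 so you keep the B220-low cells. Growth in the CD21-low CD23-low CD43- fraction, especially with CD11c, would support ABCs, whereas CD80+ PD-L2+ cells outside the ABC and B-1 gates would favor conventional memory. T-bet helps confirm ABCs, but transcription factor buffers can wipe out RFP fluorescence, so test a brief formaldehyde prefix on spare cells first.

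Developmental labeling isn't substantial in every line, so add CD93 and check it at both ages. Dividing the RFP+ percentage of T2 transitional cells (CD93+ IgM-high CD23+) by that of mature non-GC cells roughly estimates the share it explains. Gating out CD93+ cells leaves their labeled naive descendants, so you still need the memory markers.

Look at each mouse individually, because old mice often develop B-1-like clonal expansions, and one or two could pull up a mean of five. A uniform CD5+ B220-low population with skewed kappa/lambda staining would flag that, and BCR sequencing would confirm it. Thaw young and old samples together, and interpret CD23 cautiously because it can drop after freezing. If you recorded spleen counts, calculate absolute numbers too, since declining naive B cell production can inflate the percentage.

To settle the housing question, the cleanest comparison is young and old females kept in one room throughout. A quicker first look is to split young littermates between the two rooms for three months. For now, report an increase in AID-fate-mapped cells in older mice and state the housing history.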